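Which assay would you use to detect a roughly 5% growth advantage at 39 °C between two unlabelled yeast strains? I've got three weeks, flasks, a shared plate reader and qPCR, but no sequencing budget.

I'd compete the strains in the same flask and follow their ratio by qPCR. Both then experience exactly the same temperature, and the advantage accumulates: growing 5% faster shifts the ratio about fourfold over 40 generations, or roughly two qPCR cycles.

You need a known DNA difference to target. An insertion or deletion is easiest, although a SNP can work with allele-specific primers. Spend the first week checking specificity on each pure strain and calibrating against cell mixtures from 1:9 to 9:1. Also check that both strains keep growing through repeated transfers at 39 °C, which is near the limit for many yeasts. Reset them to OD600 0.1 daily until their 24-hour densities settle, and use these lineages for your 39 °C precultures, since an advantage may not show for the first day or two in the heat.

In week two, mix independent exponential precultures 1:1 to start six flasks at 39 °C and six at 30 °C, which tells you whether the advantage is specific to heat. Dilute 1:100 daily for six days, giving about 6.6 generations each time. If they can't regrow that much, use 1:20 for nine days. Transfer before saturation where possible, so that you're mainly measuring growth, and freeze pellets at the start and every transfer.

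In week three, extract the DNA together and run triplicate qPCR wells, keeping each flask's series on one plate. Plot the log2 strain ratio against generations and fit one slope per flask. A 5% advantage gives a slope near 0.05. Report the mean and 95% confidence interval, and compare slopes between temperatures.

If you have no known sequence difference, look for a natural one that you can score by replica plating, such as an auxotrophy or sugar use. Counting about 500 colonies per flask at the start and end will readily detect that shift.

If nothing distinguishes them, compare exponential growth rates in the plate reader, again starting from cultures passaged at 39 °C. Use around twenty interspersed wells per strain on at least four separate days, with days as your replicates. Fill the outer wells with water and swap positions between runs, because temperature gradients alone can produce a 5% difference.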